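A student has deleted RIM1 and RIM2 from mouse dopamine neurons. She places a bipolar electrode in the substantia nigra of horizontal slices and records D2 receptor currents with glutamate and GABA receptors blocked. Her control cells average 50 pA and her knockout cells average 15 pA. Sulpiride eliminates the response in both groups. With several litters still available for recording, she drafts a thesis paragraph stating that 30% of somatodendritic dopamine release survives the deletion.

**1. Why is her figure probably too high?**

Her electrode also fires norepinephrine axons, which retain RIM and whose transmitter activates D2 receptors. Their contribution is minor in controls but could supply about half of the knockout current. Sulpiride blocks the response to both sources, so it cannot separate them.

**2. What should she record and calculate instead?**

In both genotypes, she should stimulate once per minute and average three baseline peaks (B). She then silences the norepinephrine axons with the α2 agonist UK14,304, at 1 µM for about eight minutes, and averages three more (U). Recovery after a similar period in 1 µM idazoxan distinguishes suppression from rundown. Averaging within and then across mice, she reports 100 × mean U(knockout) / mean U(control) beside the raw ratio.

**3. Which outcome would support this explanation?**

B − U should be similar between genotypes, while (B − U)/B should be larger in knockouts. Matching fractions would suggest rundown or drug action on dopamine neurons. Evidence on the input's size is limited, so her own measurements must decide it.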